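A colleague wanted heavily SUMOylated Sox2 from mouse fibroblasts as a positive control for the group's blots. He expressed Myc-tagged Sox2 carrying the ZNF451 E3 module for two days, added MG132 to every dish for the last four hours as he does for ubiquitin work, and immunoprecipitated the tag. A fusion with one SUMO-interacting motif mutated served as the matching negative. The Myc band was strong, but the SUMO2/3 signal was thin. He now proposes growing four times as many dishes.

Before scaling up, he should repeat the preparation without MG132. The habit makes sense for proteins that are rapidly destroyed, but here it may be costing him conjugates. Proteasome inhibition strands SUMO2/3 on other proteins, which probably starves a module that needs one SUMO to transfer and another on the back of the E2. More dishes would not raise the modified share.

The effect is not consistent among laboratories, and Sox2 in mouse cells could behave differently. He can settle it with four dishes given vehicle, MG132, cycloheximide or both drugs, starting cycloheximide at 30 µg/mL half an hour earlier. He should measure the SUMO2/3-to-Myc ratio in the pulldowns, along with total fusion, ubiquitin conjugates and free SUMO2/3 in the lysates. A falling ratio and shrinking free pool with steady fusion levels would point to depletion, provided the conjugates have not moved into the pellet.

His negative sample also needs replacing. One intact motif can support activity in cells, so he should mutate both before distributing it.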